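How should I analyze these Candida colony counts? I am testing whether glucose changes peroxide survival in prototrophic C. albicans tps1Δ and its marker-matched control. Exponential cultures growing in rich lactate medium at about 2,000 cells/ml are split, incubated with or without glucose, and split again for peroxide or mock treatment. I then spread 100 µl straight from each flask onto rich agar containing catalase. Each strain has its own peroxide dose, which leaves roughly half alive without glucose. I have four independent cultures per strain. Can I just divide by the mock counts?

A hasty comparison of the peroxide plates alone would mistake any extra growth on glucose for protection. Dividing by the matching mock count, as you propose, deals with that and is the right analysis here.

That division becomes unsafe when tps1Δ cells are diluted or washed in PBS. They can die there, apparently from hypoosmotic shock, and stressed and unstressed cells need not lose the same fraction. Your cells go directly from their culture onto agar. There is no buffer step in which that loss could occur, so you have no diluent to validate or replace.

Go ahead as follows.

1. Average any technical replicate plates for each flask. Your density should give around 200 colonies on mock plates, or more if the cells grew, so confirm that colonies are well separated.
2. For each independent culture, calculate survival as peroxide colonies divided by mock colonies. Use the glucose mock for the glucose sample and the lactate-only mock for the lactate-only sample.
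3. Divide survival with glucose by survival without it, keeping samples from the same culture paired. A ratio above one indicates protection, and a ratio below one indicates sensitization.
4. Take the logarithms of the four ratios for each strain. Calculate their mean and its 95% confidence interval, which for four cultures is the mean plus or minus 3.18 standard errors. Convert back to ratios and plot the individual values too.
5. Report each strain's glucose effect alongside its peroxide dose. Since the doses differ, do not rank the strains' resistance by their survival percentages.

If the control is protected and the mutant's interval also lies above one, glucose can protect without Tps1 under your conditions. If the mutant's interval lies below one, glucose sensitizes it. A wide interval spanning one leaves the question open.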